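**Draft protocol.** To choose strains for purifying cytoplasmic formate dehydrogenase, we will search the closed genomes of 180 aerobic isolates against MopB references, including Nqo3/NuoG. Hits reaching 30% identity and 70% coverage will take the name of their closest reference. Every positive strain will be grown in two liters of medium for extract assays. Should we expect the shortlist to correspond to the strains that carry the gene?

**Comments.** Genes lost in assembly gaps would be the usual concern, but these genomes are closed.

I am less comfortable with letting overall resemblance stand for a function that depends on one residue. A relative can keep the fold, lose the cofactor, and score almost as well as a working enzyme. NuoG, a complex I subunit common in aerobes, shares both the fold and the N-terminal iron-sulfur domains of your target. Expect the shortlist to be too long, by an amount you will have to measure, with cultures wasted on strains lacking the enzyme.

Having NuoG among the references does not keep it out of the formate dehydrogenase hits. Before inoculating anything:

1. Translate each full gene from the DNA, preserving any selenocysteine codon.
2. Align all candidates, whatever their scores, with characterized enzymes and NuoG.
3. Locate the metal ligand from a known structure, distinguishing it from the iron-sulfur cysteines.
4. Keep sequences with cysteine or selenocysteine there, reject well-aligned ones without, and hold ambiguous ones as unresolved.
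5. Check the calls against a tree and adjacent genes, then grow strains with at least one retained sequence.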